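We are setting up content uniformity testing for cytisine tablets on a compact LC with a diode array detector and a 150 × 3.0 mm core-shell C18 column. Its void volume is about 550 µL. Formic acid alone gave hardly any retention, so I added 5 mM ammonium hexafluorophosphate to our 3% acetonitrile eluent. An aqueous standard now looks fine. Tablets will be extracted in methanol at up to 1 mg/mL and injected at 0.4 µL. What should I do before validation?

The customary check is to confirm that the injection is a tiny fraction of the void volume, then measure area precision with a standard. That can miss the main risk here. Your retention comes from a dilute chaotropic anion, and under those conditions a methanolic injection below 0.1% of the void volume can give distorted peaks that vary between runs. Your aqueous standard does not test this. The first two steps matter most.

1. Put 20 mM ammonium hexafluorophosphate in the aqueous component, with 0.1% formic acid throughout. Around 5% acetonitrile is a normal start, though cytisine may need less.
2. Extract the tablets in mobile phase if recovery allows, and prepare standards to match.
3. If you are bound to both methanol and 5 mM salt, try 0.2 µL, checking that injector precision and sensitivity remain adequate.
4. Calculate retention as k = (tR − t0)/t0, where tR is retention time and t0 is void time. Adjust it with acetonitrile or temperature before reducing salt. Raising either lowers k, and log k falls roughly linearly with organic fraction. To predict the effect of salt concentration C, fit k = a + b ln C over 5–40 mM, remembering that a good k does not ensure a stable shape.
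5. Overlay about six injections of the strongest tablet extract, in its final solvent and volume. Examine shoulders, widths and tailing alongside areas.
6. If they differ, inject equal loads in methanol and in mobile phase. Then vary volume at constant mass. Distortion that follows solvent or volume implicates the plug, whereas overload follows mass.
7. Compare the UV spectrum of any extra peak with that of cytisine before reporting a degradant, since it could be the drug itself.

This guidance rests on limited experience with nicotine, and the minimum safe salt level is unknown. Let your own overlays decide.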